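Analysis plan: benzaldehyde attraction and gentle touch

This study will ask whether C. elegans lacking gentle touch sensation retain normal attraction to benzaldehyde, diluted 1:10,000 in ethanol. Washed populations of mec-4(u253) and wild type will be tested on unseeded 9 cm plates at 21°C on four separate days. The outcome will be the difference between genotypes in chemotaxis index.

Timing will be fixed across genotypes, with odor withheld for the first 15 minutes after plating and blotting. The mutant spends about that long in clumps after a wash, so a conventional start would expose it to odor before it had spread out. This could depress its index if the gradient fades, or could affect only arrival time. We adopt the wait as a workable default whose superiority is not established.

Dispersal will be confirmed visually, and any extension will apply to both genotypes. Opposite sides will then receive 1 µL of odorant or ethanol, followed 5 minutes later by 1 µL of 1 M sodium azide each. At 150 minutes after azide, we will count paralyzed animals within one stereomicroscope field centered on each spot.

Each plate's index will be (odor − control) / (odor + control). The fraction trapped will accompany it, since sparse counts give unreliable indices. Solvent-only plates will assess side preference.

Claiming that clumping biases scores would require splitting washed batches between immediate and delayed odor. Our question needs no such claim, so all plates will follow the delayed schedule.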